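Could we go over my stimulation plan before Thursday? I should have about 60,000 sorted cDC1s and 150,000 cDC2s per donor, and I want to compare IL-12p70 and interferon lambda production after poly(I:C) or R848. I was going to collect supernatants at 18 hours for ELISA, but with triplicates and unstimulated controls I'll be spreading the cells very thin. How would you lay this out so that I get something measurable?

I'd drop the triplicates and use donors as your replicates, aiming for at least four or five. Run single wells of 12,000 cells in 100 µL in a 96-well round-bottom plate, with four conditions per subset: medium, poly(I:C), R848 and both together. That uses 48,000 cDC1s, leaving a margin because sorter counts overestimate recovery.

Start with high molecular weight poly(I:C) at 10 to 25 µg/mL and R848 at 2 to 5 µg/mL, and keep your 18 hour harvest. Interferon lambda should be strongest from cDC1s with poly(I:C). IL-12p70 is often barely detectable with single agonists, which is why the combination deserves a well.

Match cDC2 density for the comparison, then use the spare cells for duplicates and a combination well with interferon gamma (20 ng/mL) and CD40L as your best IL-12p70 positive control. If cDC1s run short, reduce all wells to 8,000 cells in 70 µL.

You'll recover about 80 µL from a full well, and standard ELISAs often need 100 µL each. Before Thursday, try to get a bead assay covering IL-12p70 and IL-29, which needs about 25 µL. Otherwise, use half-area plates and a high-sensitivity IL-12p70 ELISA. Fill surrounding wells with PBS, and check viability after harvest, since cDC1 death can look like nonresponse.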